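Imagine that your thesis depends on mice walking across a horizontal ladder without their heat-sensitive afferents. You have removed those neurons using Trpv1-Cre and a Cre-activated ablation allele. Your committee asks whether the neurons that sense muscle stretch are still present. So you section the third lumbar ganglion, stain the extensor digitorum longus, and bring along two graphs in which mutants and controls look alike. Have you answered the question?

You have answered it for the leg. But proprioceptors for the limbs, abdomen and back run different genetic programs before birth, and some of the back group turn on Trpv1. Cre makes that early episode permanent.

Now do the arithmetic with me. The loss you see is the group's share multiplied by the fraction that dies. Suppose a third die, purely for illustration, since the real figure is unsettled. In your lumbar ganglion their share is about 10%, so you lose about 3%, which vanishes into the scatter. In the middle of the thorax their share is about 60%, and you lose 20%.

So follow the back circuit through three places, always against littermates. In ganglia T6 to T9, count neurons carrying both parvalbumin and Runx3. In erector spinae, stain for VGLUT1 and neurofilament and count innervated spindles and tendon organs as absolute numbers. In the cord, count VGLUT1 boutons on ChAT-labeled neurons of the median motor column, using the lateral column as your limb comparison. Then go back to your committee.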